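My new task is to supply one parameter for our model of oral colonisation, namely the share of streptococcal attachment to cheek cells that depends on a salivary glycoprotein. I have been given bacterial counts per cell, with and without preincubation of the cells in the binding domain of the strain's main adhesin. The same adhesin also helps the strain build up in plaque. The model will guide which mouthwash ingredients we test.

The usual first move is to enter the percentage lost after preincubation. Here that could wrongly give zero. A biofilm adhesin's domain may cover its ligand while recruiting bacteria through self-association, with or without added zinc. I will repeat the assay using a different adhesin's domain that binds the glycoprotein, alongside an equimolar nonbinder, and score clumping as well as totals. My provisional parameter will be 1 − treated mean / buffer mean for that new blocker. Because bridging is only a hypothesis, I will check whether the original domain, once immobilised, captures only adhesin-positive bacteria.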